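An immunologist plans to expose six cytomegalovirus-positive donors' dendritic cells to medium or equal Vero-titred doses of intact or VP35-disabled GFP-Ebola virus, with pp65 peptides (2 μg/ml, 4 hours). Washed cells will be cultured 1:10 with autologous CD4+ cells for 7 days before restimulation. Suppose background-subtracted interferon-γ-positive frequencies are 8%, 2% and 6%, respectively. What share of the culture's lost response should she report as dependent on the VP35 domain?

Intact virus lowers the response by six percentage points, and disabling the domain restores four. If that attribution proved wrong despite clean controls, the step to revisit would be dose matching. Vero cells make no type I interferon, so equal Vero titres need not produce equal infection in dendritic cells.

For this to be an artefact, the mutant stock would have to deliver substantially less virus into dendritic cells for reasons unrelated to the domain. That seems unlikely, because both viruses carry the same entry glycoprotein and their infectious doses are matched in cells where interferon antagonism matters little. The mutant may well replicate or spread less afterwards, as the dendritic cells mount an interferon response. However, that difference is itself a consequence of disabling the domain, so it belongs in the effect she is measuring. Comparing GFP-positive fractions would help her describe the mechanism, but adjusting for them could remove part of the real effect.

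She should report about two-thirds, (6 − 2)/(8 − 2) or 67%, of the lost response as dependent on the VP35 domain under these conditions. This is the domain's total effect on the culture, including any effect on viral spread, and does not measure suppression per infected cell. The remaining third persists with the domain disabled.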